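Picture a metabolite peak shrinking in an extract of drug-treated cells. You're looking for the molecule that reproduces the drug's effect, so you skip it and test the peaks that grew. Yet it can be the active one, possibly exported into so much medium that your software overlooks it.

Now picture a tall peak of the histone H3.3 at a chromatin boundary in fly cells. Usually that signals brisk nucleosome exchange. At some boundaries exchange is actually slower, perhaps because nucleosomes that stay put prefer H3.3. Both peaks tell you how much is there, and you wanted to know what was happening.

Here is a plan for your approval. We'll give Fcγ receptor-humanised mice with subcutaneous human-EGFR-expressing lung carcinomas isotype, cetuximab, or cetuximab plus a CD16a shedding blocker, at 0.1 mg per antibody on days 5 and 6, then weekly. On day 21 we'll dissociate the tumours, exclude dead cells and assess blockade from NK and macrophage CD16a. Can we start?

Notice that one snapshot, in one place, is supposed to reveal a rate. Whenever other arrivals and departures change, that snapshot can point backwards. Surface CD16a is our peak. Like the metabolite, it has more than one way to dwindle, and like the histone, its meaning depends on where you look.

You couldn't deduce the direction, so I'll tell you. NK cells and macrophages inside these tumours can display less CD16a with the combination, even as it slows tumour growth. Probably receptor engagement and local cytokines lower it despite blocked cleavage. You'd declare the blocker a failure.

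So amend the plan. Collect anticoagulated blood on day 21 and make its NK cells your primary readout, because there cetuximab lowers CD16a and the blocker prevents it. Lyse red cells, stain cold with a non-competing clone, and never use CD16 to define your NK gate. Then ask whether cetuximab reduces the percentage positive relative to isotype, and whether the combination beats cetuximab alone.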